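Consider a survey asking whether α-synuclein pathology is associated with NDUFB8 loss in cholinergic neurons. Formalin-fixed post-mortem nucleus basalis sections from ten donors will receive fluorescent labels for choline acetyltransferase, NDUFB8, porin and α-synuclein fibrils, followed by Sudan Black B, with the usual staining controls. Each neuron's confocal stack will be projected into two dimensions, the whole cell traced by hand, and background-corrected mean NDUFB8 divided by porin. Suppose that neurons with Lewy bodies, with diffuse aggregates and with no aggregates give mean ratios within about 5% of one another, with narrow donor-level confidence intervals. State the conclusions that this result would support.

Your whole-cell outline includes mitochondria trapped in Lewy bodies, which could differ from those elsewhere in the cell. To conceal a 20% cytoplasmic deficit, though, an inclusion supplying a fifth of the porin signal would need a ratio about 80% above normal. That is unlikely for damaged mitochondria, and it would not explain why neurons with diffuse aggregates also match.

Sudan Black B deserves a thought because, besides masking lipofuscin, it can dim labels and add far-red fluorescence. Uniform dimming cancels between groups, whereas added background could compress a real difference. To shrink a 20% deficit to 5%, however, residual background would need to be about three times the specific NDUFB8 signal. Your staining controls should readily expose that.

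You could conclude that, in surviving cholinergic nucleus basalis neurons from these donors, neither Lewy bodies nor diffuse aggregates are associated with appreciable loss of NDUFB8 relative to mitochondrial mass, within the limits of your confidence intervals. This is an informative negative result for average whole-cell abundance. It does not establish normal complex I activity or exclude local changes around inclusions, a deficit shared by all three groups, or loss in neurons that have already died.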